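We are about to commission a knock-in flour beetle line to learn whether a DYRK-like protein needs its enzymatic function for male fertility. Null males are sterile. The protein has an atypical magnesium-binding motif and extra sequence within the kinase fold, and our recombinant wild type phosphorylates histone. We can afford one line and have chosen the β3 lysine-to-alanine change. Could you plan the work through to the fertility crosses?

Settle the allele biochemically before paying for the line. A DYRK this divergent could remain about half active without that lysine. If half is enough for fertility, you would wrongly conclude that catalysis is dispensable. There is too little evidence to give you the odds, but your histone assay can guide the choice.

First, express the lysine mutant, a catalytic-aspartate mutant, the activation-loop tyrosine-to-phenylalanine mutant and variants at any nonconsensus loop residues.

Next, test them together against wild type and a mock preparation, matching protein amounts and keeping both reaction and detection linear. Replicate enough to distinguish full from half activity. Calculate 100 × (mutant − mock) / (wild type − mock), and confirm on a natural substrate if you have one.

Then commission a stable variant that scores near zero. Do not select by dominant interference in cells, which need not track loss of activity.

Finally, cross knock-in, null and wild-type males to normal females and count offspring. Check kinase protein in the testes, since sterility implicates catalysis only if the protein is still there.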